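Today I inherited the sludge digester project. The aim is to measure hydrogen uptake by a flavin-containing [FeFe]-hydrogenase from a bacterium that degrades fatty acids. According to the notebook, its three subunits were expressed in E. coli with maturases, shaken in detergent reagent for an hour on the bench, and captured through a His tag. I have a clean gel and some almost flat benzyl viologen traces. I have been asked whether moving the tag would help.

That hour in detergent at room temperature stands out, given that this is a multisubunit flavoprotein. Such treatment can leave only a few percent of the activity in protein that still purifies, so the gel does not reassure me. I will try sonication before any cloning.

I will bubble nitrogen through the nickel binding buffer, add 1 mM DTT, 2 mM FMN, lysozyme and DNase I, and use 10 mL per litre of culture. I want both additives because I cannot tell whether detergent, oxidation or cofactor loss does the harm. Argon over the pellet, suspension and extract should deal with air. I will run the probe near 20% amplitude, alternating five seconds of power and rest in ice water, until released protein plateaus. After a sealed, cold spin at 20,000 × g for 20 minutes, I will load immediately.

The precedent is only one enzyme, so I need uptake rates per milligram for lysate and eluate, with nitrogen blanks. If the resin allows it, I will also run portions with and without fresh dithionite.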